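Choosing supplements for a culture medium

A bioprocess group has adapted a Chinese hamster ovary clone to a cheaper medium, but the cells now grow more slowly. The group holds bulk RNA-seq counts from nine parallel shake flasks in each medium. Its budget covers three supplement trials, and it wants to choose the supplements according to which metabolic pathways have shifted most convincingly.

The supplement shortlist is only as sound as the enrichment test behind it. Parallel flasks of a clone often have low dispersion, so a given fold change earns a larger signal-to-noise score as counts rise. Label-permuting gene-set enrichment analysis (GSEA) loses those extremes from its null distribution, and two abundant enzymes may then win a trial for an otherwise unremarkable pathway.

Before ordering anything, estimate dispersions from unnormalized counts with edgeR. After median-of-ratios normalization, divide each gene's difference in means by its summed group standard deviations. Display these scores as boxplots along increasing abundance, 1,000 genes to a box.

Continued broadening past a few tens of reads calls for preranked GSEA on the complete signed list, using the unweighted statistic and gene-set permutation. An even spread, with dispersions largely above 0.1, permits label permutation.

Fund trials for pathways whose leading edges extend beyond a few abundant genes and which also hold up in camera. This correlation-aware test matters because metabolic genes are often coregulated, which makes gene-set permutation overconfident.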